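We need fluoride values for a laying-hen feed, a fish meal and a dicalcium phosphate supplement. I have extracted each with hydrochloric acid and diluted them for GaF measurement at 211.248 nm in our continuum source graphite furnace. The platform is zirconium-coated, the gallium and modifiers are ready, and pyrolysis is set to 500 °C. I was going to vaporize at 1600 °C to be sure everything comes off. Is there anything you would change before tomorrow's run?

Yes, plan on about 1300 °C. Locate the exact setting by running an extract and a standard from 1000 to 1600 °C, then staying slightly hotter than the point of greatest response. Your materials are rich in calcium and phosphate, and surplus heat makes both more troublesome. At 1600 °C, expect calcium to pull results down by something like 20%, probably as CaF forms, while phosphate pushes them further up. You cannot count on those errors canceling. Their sizes are uncertain for your extracts, so measure fluoride recovery with each added separately. Some phosphate bias can remain even at 1300 °C.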